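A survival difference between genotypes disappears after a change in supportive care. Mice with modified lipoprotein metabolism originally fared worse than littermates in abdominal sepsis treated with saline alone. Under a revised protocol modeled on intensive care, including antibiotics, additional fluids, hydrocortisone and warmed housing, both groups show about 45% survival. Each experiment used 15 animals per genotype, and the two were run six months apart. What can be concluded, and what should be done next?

You can conclude only that no difference was detected under the new protocol. With 15 per genotype, the confidence interval on that difference is roughly 35 percentage points either way, and significance in one experiment but not another doesn't show that the effect changed. Six months also allows drift in microbiota, operator and sepsis severity.

If the change is real, hydrocortisone is my leading candidate. Mouse adrenals depend on lipoprotein cholesterol, so the steroid may have replaced a deficient corticosterone response, though not every such line has one. It can also lower survival in septic mice with normal adrenals, so check whether the mutants improved, the littermates did worse, or both. Alternatively, antibiotics could mask a clearance defect, or fluids and warmth a circulatory or thermal one.

First measure corticosterone before and an hour after ACTH, and about 4 hours into sepsis without steroid, in six to eight mice per genotype. Add glucose, bacterial counts and adrenal lipid staining. Avoid samples from hydrocortisone-treated mice, since the drug suppresses the axis and can cross-react in the assay.

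Then run both genotypes concurrently under the revised protocol, randomized to hydrocortisone or vehicle, with blinded humane endpoints. Test the genotype by treatment interaction, expecting to need at least 25 to 30 per group. If the gap returns only with vehicle, the steroid was masking it, and comparing each genotype with its own vehicle arm tells you how. Better mutant survival, together with a blunted corticosterone response, supports an adrenal contribution, whereas worse littermate survival alone means harm without rescue. If the gap appears in neither arm, repeat saline alone alongside an antibiotic arm.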